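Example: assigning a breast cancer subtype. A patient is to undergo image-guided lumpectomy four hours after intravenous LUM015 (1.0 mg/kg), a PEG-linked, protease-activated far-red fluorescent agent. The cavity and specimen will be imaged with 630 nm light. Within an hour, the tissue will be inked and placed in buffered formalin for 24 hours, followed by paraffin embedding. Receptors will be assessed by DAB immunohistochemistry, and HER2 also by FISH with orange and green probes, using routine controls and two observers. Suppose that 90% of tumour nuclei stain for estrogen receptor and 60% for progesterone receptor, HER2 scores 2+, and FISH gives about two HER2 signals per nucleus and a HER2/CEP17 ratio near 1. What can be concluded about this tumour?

LUM015 becomes fluorescent when proteases separate its far-red dye from a quencher. Could dye remaining in the specimen distort the receptor tests? It would have to mimic their signals or damage their targets. DAB is a brown deposit viewed in bright field, where fluorescence does not register, and orange and green FISH probes appear as discrete nuclear spots through filters that largely exclude a far-red dye. As a trace protease substrate, the agent has no plausible means of altering receptor epitopes or gene copy number in four hours. The time to fixation and the 24 hours in formalin are also standard, so the results can be read normally.

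Staining of 90% and 60% of nuclei makes the tumour positive for estrogen and progesterone receptors. HER2 at 2+ is equivocal, but about two copies per nucleus and a ratio near 1 show that the gene is not amplified.

This is a hormone receptor-positive, HER2-negative, luminal-type cancer. Its 2+ score without amplification also places it in the HER2-low treatment category.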